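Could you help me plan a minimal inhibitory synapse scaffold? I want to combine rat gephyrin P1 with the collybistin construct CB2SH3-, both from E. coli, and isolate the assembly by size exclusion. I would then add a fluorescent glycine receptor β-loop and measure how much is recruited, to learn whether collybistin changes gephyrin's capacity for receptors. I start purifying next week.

Secure the scaffold first. Gephyrin trimers bind the β-loop but, without lipid, form no collybistin complex detectable by size exclusion, so you could end up measuring recruitment to gephyrin alone. Save the higher oligomers that resemble aggregate, because they do assemble. Combine 1.5 nmol of each protein in 90 µL for 30 minutes on ice. Including 1.5 nmol of Folch lipids in dodecyl maltoside makes trimers work too, and gives the most complex with oligomers. Use oligomers with lipid, run in 0.01% of that detergent, and confirm that the void contains both proteins, only when mixed, before adding loop.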